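A close fit to a beneficial variant's rapid spread in continuous culture seems to vindicate the fitted mutation rate. Yet a model with discrete generations can match the curve while overestimating that rate severalfold, because the rate soaks up its timing errors. In general, adjustable quantities compensate for a structure wrongly held fixed.

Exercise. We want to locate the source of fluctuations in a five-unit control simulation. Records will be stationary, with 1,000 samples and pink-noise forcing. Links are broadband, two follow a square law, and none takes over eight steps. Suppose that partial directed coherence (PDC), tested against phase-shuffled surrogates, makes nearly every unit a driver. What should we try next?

Solution. Linearity is imposed here as discrete generations were there, and the link strengths can compensate as the mutation rate did. Unrelated units probably stand in for the squared inputs, and so get blamed as sources.

A few nonlinear links can make PDC spuriously dense throughout, despite surrogate testing, so extra shuffles are unlikely to help. Try partial mutual information on mixed embedding (PMIME), a nonlinear measure, covering eight lags. If it gives a much sparser, different network, distrust all the PDC edges. PMIME would itself be doubtful if coupling were frequency-specific. As evidence across labs is mixed, check both methods' false detections on about 100 matched simulations of known networks before naming a source.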